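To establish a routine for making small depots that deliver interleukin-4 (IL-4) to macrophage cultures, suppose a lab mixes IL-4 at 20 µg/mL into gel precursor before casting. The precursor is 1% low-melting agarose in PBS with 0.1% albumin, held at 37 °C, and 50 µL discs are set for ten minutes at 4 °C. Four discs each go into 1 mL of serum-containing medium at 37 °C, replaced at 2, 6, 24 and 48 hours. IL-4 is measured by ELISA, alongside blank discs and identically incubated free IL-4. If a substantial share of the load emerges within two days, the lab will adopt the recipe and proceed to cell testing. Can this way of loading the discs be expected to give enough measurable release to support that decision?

Each 50 µL disc holds 1 µg of IL-4, so complete release into 1 mL would give 1 µg/mL per disc. Even 1% release gives 10 ng/mL, well above ordinary ELISA detection limits. Sensitivity is ample unless the protein is destroyed or held back.

I see little in the casting to destroy it. Low-melting agarose stays liquid at 37 °C, so the IL-4 meets no damaging heat, and setting involves no reactive crosslinker. Ten minutes at 4 °C should gel such a small volume, and the discs will not remelt at 37 °C because their melting point is far above their setting point.

Could the agarose retain it? IL-4 is about 15 kDa and a few nanometres across, whereas pores in 1% agarose are of the order of 100 nm. The protein is basic, and agarose carries some residual negative groups, but these are sparse and physiological salt should screen most of that attraction. Albumin is there to limit adsorption, and even if it associated with some IL-4, it is small enough to diffuse out too.

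For timing, I take a disc about 2 mm thick and a diffusion coefficient near 10⁻⁶ cm²/s, which gives a characteristic emptying time of one to a few hours, depending on whether both faces are exposed. The medium greatly exceeds the gel volume and is replaced repeatedly, so equilibrium will not stall release. I expect most of the load in the 2 and 6 hour samples, with a declining tail. That is a fast depot, but the stated criterion is substantial release within two days, and an early burst meets it.

Serum or material shed from the gel could add ELISA background, which the blank discs will show. Decay, loss to plastic and serum effects on recovery are covered by the identically incubated free IL-4. Early samples will need ordinary dilution into the assay range. ELISA does not establish bioactivity, but that belongs to the cell testing that follows.

I expect this loading method to release a large, easily measured share of the IL-4 within two days, and I would go ahead as planned.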